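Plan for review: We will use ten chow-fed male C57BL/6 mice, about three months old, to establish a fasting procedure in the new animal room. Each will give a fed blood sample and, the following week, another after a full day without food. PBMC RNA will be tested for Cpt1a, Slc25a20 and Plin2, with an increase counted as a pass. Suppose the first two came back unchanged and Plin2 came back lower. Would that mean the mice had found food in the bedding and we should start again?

Review: That result would not justify a repeat. It is what a successful 24-hour fast can look like in PBMCs from these mice. Your pass rule relies on PPARα targets that rise in human cells, and here it could reject a sound experiment.

The main change I would make is to add the SREBP-1 pathway genes Srebf1, Insig1 and Scd1, using Srebf1a primers for the first. Look for all three to decrease over the ten animals, and allow for smaller changes in some individuals. Keep your current genes on the plate for this cohort, because laboratories report differing patterns and you need to see your own.

Draw both samples at the same hour, two hours after lights-on, and confirm that the reference genes are unaffected. Weight loss and raised blood ketones will answer your question about stray food.

Should neither panel respond, look into group size, baseline feeding, detection limits and cell composition. Should the PPARα targets rise, you can use them. If only the SREBP-1 genes respond as expected, pass the procedure and keep the samples.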